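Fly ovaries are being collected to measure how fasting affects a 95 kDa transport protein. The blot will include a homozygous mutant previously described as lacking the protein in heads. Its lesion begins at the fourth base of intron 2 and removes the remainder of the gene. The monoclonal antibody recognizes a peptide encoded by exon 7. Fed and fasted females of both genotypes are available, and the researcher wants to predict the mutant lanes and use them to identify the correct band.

A specific band requires a chain of events. The DNA must encode the epitope, a transcript must retain that sequence in frame, and the translated product must accumulate. Within the linear range of detection, we can therefore write:

S = kP + B

Here S is the loading-normalized signal, P is the amount of target protein bearing the epitope, k is the detection sensitivity, and B is background, including cross-reactivity.

A blank in heads shows only that kP was too small to see in that assay. If the lesion were a single substitution at the fourth intronic base, all the exons would survive. Residual normal splicing or in-frame skipping could then make P appreciable in ovaries. We would plan for a band under both feeding conditions and need ovaries from a validated deletion to distinguish it from B.

This lesion, however, removes everything downstream, including exon 7. The chain is broken in the DNA, so P is zero in every tissue and on either diet. It follows that S = B in the mutant. The usual prediction of no specific band is correct, and the planned control can be used.

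The procedure follows from that equality:

1. Confirm the stocks, dissect fed and fasted ovaries of each genotype, and lyse them in denaturing buffer.
2. Run equal amounts on one gel, transfer them, and record a loading stain.
3. Probe with the exon 7 antibody and take an unsaturated exposure.
4. Identify the band near 95 kDa that occurs only in wild type. Bands shared with the mutant are nonspecific, provided the samples have not mixed.
5. Subtract local background from the specific band, normalize it to loading, and divide the fasted value by the fed value. Repeat with independent collections.

This argument does not exclude a short fragment encoded by the first two exons. The antibody could not detect such a fragment, so it would not affect this control.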